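What else changes when you switch off part of a protein? In the yeast lipid pump Drs2p, mutating a key aspartate stops the pumping, but also makes the protein and its partner scarce, possibly by loosening their association. A control meant to differ in one respect ends up differing in two.

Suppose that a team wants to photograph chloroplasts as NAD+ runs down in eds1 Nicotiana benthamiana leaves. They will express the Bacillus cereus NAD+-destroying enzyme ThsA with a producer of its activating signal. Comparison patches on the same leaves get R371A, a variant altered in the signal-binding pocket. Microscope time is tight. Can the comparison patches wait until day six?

That schedule assumes that this mutation, unlike the pump's, leaves everything else alone. It does not, although here the surprise is extra activity. R371A drains NAD+ by 40 hours and kills tissue at around day five with no producer present. The team would arrive to find its healthy reference dead.

ThsA's sensing domain apparently doubles as a brake, so any pocket mutant may be an activated enzyme. Before booking the microscope, express it alone beside unstimulated wild type in the same plants, check that protein levels match, measure NAD+ at 40 hours and watch through day six. For the photographs, use catalytically dead ThsA N112A, imaged on the same days as the test patches.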